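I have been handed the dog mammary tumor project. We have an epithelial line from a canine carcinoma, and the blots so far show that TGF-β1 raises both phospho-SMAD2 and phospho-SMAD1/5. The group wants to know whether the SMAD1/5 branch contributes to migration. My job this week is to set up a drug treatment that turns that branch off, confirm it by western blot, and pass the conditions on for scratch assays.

My first thought is 1 µM LDN-193189, but that dose, which abolishes a BMP response, only weakens the TGF-β response. Possibly the inhibited ACVR1 still holds SMAD1/5 where TGFBR1 can phosphorylate it. If migration continued, we could wrongly dismiss a branch that was still working.

So I need a little SB-431542 as well, starting at 0.125–0.25 µM. SMAD1/5 phosphorylation is more sensitive to TGFBR1 inhibition than SMAD2 phosphorylation is, whereas the usual 10 µM would remove both.

Those doses come from a few human and mouse lines, so I must titrate in dog cells. I'll find the peak, probably near one hour, then compare unstimulated cells with TGF-β plus vehicle, each drug, the pair, or 10 µM SB-431542. BMP4 with and without LDN-193189 will test my stock.

From normalized bands, the remaining response is (inhibited − unstimulated) / (TGF-β alone − unstimulated). I'll pass on the lowest dose that, with LDN-193189, brings this to about zero for phospho-SMAD1/5 while leaving phospho-SMAD2 near one.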